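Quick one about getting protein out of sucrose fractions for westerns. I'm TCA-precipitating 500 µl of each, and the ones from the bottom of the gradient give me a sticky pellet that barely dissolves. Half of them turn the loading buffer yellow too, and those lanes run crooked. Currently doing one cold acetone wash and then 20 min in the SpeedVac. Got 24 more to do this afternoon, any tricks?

Dilute the heavy fractions before precipitating, wash twice, and skip the SpeedVac. The stickiness is most likely leftover sucrose, the yellow is residual TCA acidifying the bromophenol blue, and hard drying makes the pellets difficult to dissolve. The acid and salt carryover also explains your crooked lanes.

For this afternoon, I'd do the following:

- Dilute each 500 µl fraction to 1.5 ml with cold water in a 2 ml tube, so the precipitate pellets more easily and traps less sucrose. Treat all fractions alike to keep recovery comparable.
- If protein is scarce, add 15 µl of 2% sodium deoxycholate as a carrier and leave for 10 minutes.
- Add 200 µl of 100% TCA, giving about 12%, and leave on ice for 30 minutes. Spin at top speed for 15 minutes at 4°C, hinges outward so you know where the pellets are.
- Remove the supernatant, spin briefly again, and take off the last drops with a fine tip. Those drops hold much of the acid.
- Wash twice with 1 ml of cold acetone, vortexing and spinning for 5 minutes each time. Use 80% acetone for the first wash, since sucrose dissolves poorly in neat acetone.
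- Air-dry for about 5 minutes, just until the liquid is gone.
- Add 30 to 50 µl of SDS loading buffer, rinse it down the hinge side, and shake at 70°C for 10 minutes. Spin before loading.

If a sample still goes yellow, add 1 M Tris base 1 µl at a time until it turns blue, before heating, because hot acid can cleave proteins. This also works on your existing yellow samples. Stubborn pellets usually yield to loading buffer with 6 to 8 M urea, kept at 37°C or below.

For an abundant target such as a ribosomal protein, you may be able to skip precipitation and load 15 to 20 µl of each fraction directly in sample buffer.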